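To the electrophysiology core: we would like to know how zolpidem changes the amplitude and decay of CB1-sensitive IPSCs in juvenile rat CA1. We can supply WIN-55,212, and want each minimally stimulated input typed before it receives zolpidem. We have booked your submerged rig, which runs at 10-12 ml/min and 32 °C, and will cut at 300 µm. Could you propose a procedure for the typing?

Thank you for the details. Your design puts a membrane-loving compound upstream of the measurement you care about, solely to assign a category. When these compounds are applied until the response levels off, they tend to leave slowly, probably because the tissue has soaked them up. A category can be assigned much earlier than that.

A conventional WIN application of 10 minutes or more would give you small IPSCs and more failures, leaving fewer good events for fitting decays. Any slow recovery during zolpidem would also inflate its apparent enhancement of amplitude.

We propose a short pulse, which on this rig can be reversed by washing alone. We will stimulate every 10 seconds, collect 5 minutes of baseline, and give 1 µM WIN for 2 minutes only. Sensitive inputs drop to around 60% of their starting size, with wide scatter. As few sweeps cover the dip, we will average them with failures included and compare matching lengths of baseline. About 5 minutes of drug-free solution will follow, without a CB1 antagonist. The procedure rests on modest evidence, so we will keep the flow and timing fixed. Zolpidem will start only when the amplitude has settled within its baseline range, and inputs that fail to recover with further washing will be excluded.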